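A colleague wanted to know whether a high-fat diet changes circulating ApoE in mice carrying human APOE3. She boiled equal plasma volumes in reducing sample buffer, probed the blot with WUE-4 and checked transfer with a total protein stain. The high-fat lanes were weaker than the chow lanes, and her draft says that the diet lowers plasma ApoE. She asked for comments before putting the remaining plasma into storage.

**Review**

The blot establishes only lower immunoreactivity. WUE-4 responds weakly to sialylated ApoE, and boiling leaves that bias intact, so increased sialylation could masquerade as protein loss. Evidence comes from cultured liver cells, and a dietary effect needs testing.

Take two equal aliquots of unboiled plasma per mouse. Add neuraminidase to one and buffer to the other, hold at 37°C for an hour, and run both on one gel. Verify that longer digestion adds nothing, then compare diets using digested signals. If digested/mock ratios match across diets, the original comparison stands.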